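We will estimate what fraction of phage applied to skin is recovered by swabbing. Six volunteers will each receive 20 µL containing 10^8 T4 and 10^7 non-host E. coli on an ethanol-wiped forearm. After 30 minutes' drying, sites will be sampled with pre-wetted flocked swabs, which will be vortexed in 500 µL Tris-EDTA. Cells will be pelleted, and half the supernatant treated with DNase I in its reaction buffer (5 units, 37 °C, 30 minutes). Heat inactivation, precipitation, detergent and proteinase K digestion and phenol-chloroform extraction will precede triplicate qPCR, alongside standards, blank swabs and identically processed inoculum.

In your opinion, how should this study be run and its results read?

I first need to ask what gets counted. After DNase, qPCR sees only genomes still protected by capsids, so the result is swab pickup multiplied by particle survival.

Would survival be near complete? I doubt it for T4, whose tightly packed head is vulnerable to drying and osmotic shock. Evaporation concentrates the droplet's salts, and abrupt rehydration in dilute Tris-EDTA then removes stabilising magnesium as well. Ruptured particles could be collected perfectly and still have their DNA digested. Losing half would halve the apparent recovery, and severalfold losses are plausible. The processed inoculum never dries, so it cannot correct this.

I would therefore extract the untreated half of the supernatant too, ensuring that precipitation captures free DNA, and assay the pellet for trapped phage. I would also add an immediately swabbed wet site, phage spiked directly onto swabs, and inoculum dried in a tube and resuspended there.

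I expect the DNase-treated figure to understate physical recovery, by an amount only this comparison can establish. I would report total T4 copies, relative to untreated inoculum and corrected for volume, as swab recovery, and DNase-resistant copies separately as recovery of encapsidated genomes. A low protected count alone would not show that swabbing works poorly.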